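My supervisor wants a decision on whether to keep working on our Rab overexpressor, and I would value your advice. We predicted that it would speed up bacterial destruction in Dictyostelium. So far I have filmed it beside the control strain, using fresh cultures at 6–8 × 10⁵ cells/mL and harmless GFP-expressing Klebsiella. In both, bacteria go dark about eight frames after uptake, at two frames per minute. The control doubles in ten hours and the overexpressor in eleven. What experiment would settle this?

Keep the line for now. Your control finishes in about four minutes, so even a better killer would look much the same. More movies under those conditions would add little. You need a slower baseline, and denser growth can provide one, typically around three to six times slower.

Start with the control strain by itself. Assay cultures harvested at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL, looking for the lowest density at which median fluorescence survival reaches 15–20 minutes and movement and feeding remain normal. Lock that in before looking at the Rab line again. The density effect comes from a single combination of amoeba and bacterium, and its cause is unknown, so this calibration is your evidence that it works in your flasks.

Next, arrange for both strains to arrive there at once. Divide the target by 2^(hours of growth / doubling time) to get each starting density. For 2 × 10⁶/mL after 22 hours, that means about 4.4 × 10⁵/mL for the control and 5 × 10⁵/mL for the overexpressor. Verify the counts on the day, because an overgrown control would make the Rab line look falsely quick.

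For imaging, rinse both amoebae and bacteria in phosphate buffer at pH 6 containing 100 mM sorbitol, and use roughly one amoeba to three settled bacteria. Collect five planes, spaced 3 µm apart, every 30 seconds for two hours. The stack lets you tell destruction from defocusing. Aim for eight independent sessions, each containing both strains and about 30 scored bacteria per strain.

Then construct Kaplan–Meier curves with engulfment as time zero, treating bacteria that remain fluorescent at their last observation as censored. Integrate each from 0 to 75 minutes. Every session contributes one replicate, equal to 100 × control integral / Rab integral.

Finally, make sure the control remained slow throughout, the scores are unrelated to density mismatches, and the strains match in phagocytosis and macropinocytosis. If so, scores consistently over 100 justify continuing, although they establish faster destruction only in dense cultures.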